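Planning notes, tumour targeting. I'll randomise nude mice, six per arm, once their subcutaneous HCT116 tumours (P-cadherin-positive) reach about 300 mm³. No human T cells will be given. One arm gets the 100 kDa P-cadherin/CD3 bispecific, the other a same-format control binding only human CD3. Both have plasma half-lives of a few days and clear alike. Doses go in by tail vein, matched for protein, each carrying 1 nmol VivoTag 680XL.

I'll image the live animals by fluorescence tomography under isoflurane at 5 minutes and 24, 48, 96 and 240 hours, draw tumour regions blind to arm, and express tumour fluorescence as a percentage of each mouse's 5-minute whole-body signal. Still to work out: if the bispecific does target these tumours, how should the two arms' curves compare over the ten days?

Your comparison depends on the arms differing only in P-cadherin binding, so I'd look first at the denominator. At five minutes the dye is mostly in blood and deep, strongly absorbing organs, whereas later you are measuring a superficial tumour. Tomography won't recover those signals equally well, so the error doesn't cancel within a mouse, and your percentage may differ from the true percentage of injected dose. It should cancel between arms, though, because both proteins start with essentially the same distribution in similar animals. Matching both protein and dye also matches average labelling, so a brightness difference big enough to mimic targeting is unlikely.

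What may not cancel is the fate of the dye. Bound bispecific can be internalised and leave fluorescent fragments in cells, while the control mostly washes out. That could appreciably overstate intact drug at 240 hours, but the extra retention is itself a result of targeting, so it won't mislead you on this question. Passive accumulation through leaky vessels could be substantial too, but matched format, clearance and tumour size should make it similar in both arms, and there is no human CD3 to draw either protein elsewhere.

If the bispecific targets, expect both curves to start low and together at five minutes, reflecting tumour blood volume. Both should rise by 24 hours, with the bispecific beginning to pull ahead. The control should peak modestly at roughly 24–48 hours and then fall as plasma clears. The bispecific should peak higher and later, around 48–96 hours, at perhaps a few times the control as a rough estimate. By 240 hours both should have declined, with the bispecific still above the control. That sustained separation, and the larger area under the curve, is your evidence of targeting, and your design should show it.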